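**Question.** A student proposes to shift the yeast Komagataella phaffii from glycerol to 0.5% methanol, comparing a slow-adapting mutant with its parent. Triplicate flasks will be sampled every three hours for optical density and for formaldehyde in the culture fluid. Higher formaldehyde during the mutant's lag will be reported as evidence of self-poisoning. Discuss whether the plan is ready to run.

**Model answer.** The plan treats what leaves a cell as a gauge of what remains. Yet outflow rises with easier passage as well as with greater internal concentration. A yeast that merely retains formaldehyde badly could therefore be misreported as poisoned.

Lagging mutants of the bacterium Methylobacterium extorquens can release severalfold more formaldehyde with no change in internal pool or viability. Whether this yeast does so is uncertain, but the plan cannot exclude it and needs extending.

The student should inoculate densely enough to obtain usable pellets during the lag, drain them thoroughly, bead-beat them and assay the lysates with Purpald. Biomass, breakage and spike recovery need piloting for yeast. Results should be expressed per cell volume, with colony counts at every time point. Self-poisoning is supported if internal formaldehyde exceeds the parent's while viability declines.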